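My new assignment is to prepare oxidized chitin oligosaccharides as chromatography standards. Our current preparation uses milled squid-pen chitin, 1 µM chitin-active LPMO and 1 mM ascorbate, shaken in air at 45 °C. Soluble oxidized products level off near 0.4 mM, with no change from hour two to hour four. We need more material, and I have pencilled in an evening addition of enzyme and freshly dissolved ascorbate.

Before weighing anything, I should find out whether that ascorbate is needed. On cellulose, a stalled LPMO mixture can retain enough reducing power for new enzyme to work, even after four aerated hours at 50–60 °C. Feeding both can actually yield less, probably through peroxide injury to the protein. That rests on very few enzymes, and I don't know that it carries over to chitin.

My product-to-ascorbate ratio is 0.4. Something near one would point to exhaustion, whereas this leaves the question open, especially as I haven't counted products stuck on the particles.

So tonight I'll set up five aliquots. One stays as it is. The rest receive starting doses of copper-loaded LPMO alone, ascorbate alone, the two together, or chitin with ascorbate. About 20 hours later, I'll filter them, run our oxidized chitin oligosaccharide assay and calculate each dilution-corrected increase over the untouched aliquot.

A restart with LPMO alone, and none without LPMO, would mean that the original enzyme had failed. The main preparation gets more ascorbate only if the two together outperform LPMO alone.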